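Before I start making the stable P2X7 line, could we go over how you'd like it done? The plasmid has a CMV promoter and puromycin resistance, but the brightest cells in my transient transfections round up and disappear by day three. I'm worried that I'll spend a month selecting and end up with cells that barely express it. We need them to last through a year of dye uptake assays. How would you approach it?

I'd move P2X7 into a doxycycline-inducible vector before you start. The bright cells are probably dying because ATP released in the culture activates the receptor, so constitutive CMV expression would favor low expressers, just as you fear. Use Flp-In T-REx 293 cells if we have them, or a Tet-On lentiviral or piggyBac vector in HEK293. Keep them in tetracycline-free serum, and induce only the cells you're assaying.

While you're cloning, run a kill curve for the new vector's antibiotic, typically 0.5 to 3 µg/mL for puromycin or 50 to 200 µg/mL for hygromycin. Start selection 48 hours after transfection, alongside an untransfected dish. A pool is usually fine with Flp-In, but otherwise pick about a dozen clones. Feed regularly and split gently before confluence, since damaged cells release ATP.

Screen by function. Try 1 to 1,000 ng/mL doxycycline for 16 to 24 hours, then measure uptake of 1 to 2 µM YO-PRO-1 with 100 to 300 µM BzATP. Use poly-D-lysine plates so the cells stay attached, and low calcium, magnesium-free buffer, because both ions inhibit the response. Include uninduced cells and an antagonist control, such as 10 µM A-438079. Keep two or three lines with low basal uptake and a strong, blockable response.

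If recloning isn't practical, your plasmid is a reasonable fallback, since constitutive HEK293 P2X7 lines are widely used and moderate expression is enough for dye uptake. First repeat the transient with and without antagonist, alongside a fluorescent protein control. If blocking rescues the bright cells, select and maintain with antagonist, washing it out thoroughly before assays. If the control cells die too, reduce the DNA and transfection reagent.

Either way, the freezer is what gets us through the year. Bank about twenty early, mycoplasma-tested vials, and thaw a fresh one every six to eight weeks. Record a BzATP concentration response curve when you freeze them, so we have a benchmark for every thaw.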